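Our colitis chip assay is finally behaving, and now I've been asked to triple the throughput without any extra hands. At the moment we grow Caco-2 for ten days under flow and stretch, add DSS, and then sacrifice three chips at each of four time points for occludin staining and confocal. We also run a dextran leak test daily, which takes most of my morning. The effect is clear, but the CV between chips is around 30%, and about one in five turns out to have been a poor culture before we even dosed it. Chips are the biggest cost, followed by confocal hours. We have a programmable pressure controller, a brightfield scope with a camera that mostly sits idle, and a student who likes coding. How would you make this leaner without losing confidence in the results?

I would stop sacrificing chips along the way and follow each one live, staining only at the end. Four chips followed throughout would replace your twelve, tripling throughput while giving you more chips per time point. Keep one intermediate harvest only if the timing of occludin loss is itself the question.

Put the idle scope and the student to work on two live readouts. Image the same five or so positions daily, with fixed illumination and stretch paused, and score coverage, texture and villus-like structure. Also hold about 10% stretch until steady, release abruptly, film five seconds at ten or more frames per second, and fit an exponential to the recoil. Mature Caco-2 can slow recoil without visibly changing held strain, so the time constant should fall towards the cell-free value as junctions fail. This doesn't hold in every setup, so first check a few chips before and after trypsin, with unchanged tubing.

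Next, screen before dosing. Use images from days 3 to 5 to learn which cultures will fail, so you can eventually replace them early, and apply a preset dextran cutoff on day 9 or 10. Randomise the survivors within each batch and analyse each against its own baseline, which should remove the part of that 30% CV that comes from starting differences.

Cut dextran to baseline, one intermediate point and the endpoint. Add tracer to the inlet reservoirs, collect timed effluent from all chips in parallel, and read one plate, with the student's script calculating permeability. Weigh the effluent occasionally, because unequal flow can masquerade as a barrier difference. For confocal, take three to five short stacks at preset positions and score junction continuity automatically.

Before switching, run the old and new schemes together on two batches, setting the image and recoil scores on the first and testing them blind against occludin and dextran on the second. Include untreated chips and a mild DSS dose, because either readout could miss early junction damage. If both do, keep daily pooled-run plate readings of each chip's effluent as your time course. Use the variance from those runs to confirm that four chips are enough, and move any dose finding to Transwells.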